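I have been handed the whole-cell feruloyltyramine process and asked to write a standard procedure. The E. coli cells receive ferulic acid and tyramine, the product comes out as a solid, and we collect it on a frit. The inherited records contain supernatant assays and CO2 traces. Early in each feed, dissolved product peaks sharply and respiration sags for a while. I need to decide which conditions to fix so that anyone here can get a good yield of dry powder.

I will specify that no seed goes in and that the broth is filtered on harvest day. My instinct was to flatten that peak with crystals, and they would flatten it. However, both pure and crude seed can make this broth clog the frit. Respiration may recover more readily, but it still dips, and I would gain no titer.

So I will feed ferulic acid at about 5 mM/h with 10% excess tyramine, at pH 7, 22–28 °C and an OD600 of 50–75, and wait for spontaneous precipitation. Losing about half the CO2 output for a few hours is acceptable. A lasting drop with substrate building up means a slower feed if early, or harvest if late.

The fresh broth goes through 16–40 µm sintered glass under vacuum, followed by a 2% HCl wash and drying.

Perhaps seeds produce many fine particles, but that is unconfirmed, and the case against them is slim. If my unseeded runs fail, I can test seeds alongside an unseeded control, comparing filtration time and recovery.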